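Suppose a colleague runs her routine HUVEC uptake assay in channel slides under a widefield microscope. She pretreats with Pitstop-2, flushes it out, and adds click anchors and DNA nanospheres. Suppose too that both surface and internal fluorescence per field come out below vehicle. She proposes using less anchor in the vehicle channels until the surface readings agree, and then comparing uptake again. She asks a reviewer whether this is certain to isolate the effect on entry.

Most people would first quote the internal decrease as the amount of entry blocked. She is right to avoid that, because pretreatment lowers both signals in these cells, and any lost binding would be counted as inhibition.

But no, her adjustment is not certain to work. It is a sensible first attempt at a problem whose cause is unknown. The cells may bind fewer spheres, or treatment and flushing may leave fewer or smaller cells. If it is the latter, matching whole-field brightness would pair cells carrying different loads.

She should therefore count nuclei and recalculate each signal per cell and per cell area, against the same dye in vehicle channels. Cell loss or shrinkage means repeating with slower flushing or less drug. If the cells are healthy and their surface signal is still low, she should go ahead with the anchor titration in an unchanged buffer. She should report impaired entry only to the extent that treated cells take up less than matched controls, and otherwise name no pathway.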